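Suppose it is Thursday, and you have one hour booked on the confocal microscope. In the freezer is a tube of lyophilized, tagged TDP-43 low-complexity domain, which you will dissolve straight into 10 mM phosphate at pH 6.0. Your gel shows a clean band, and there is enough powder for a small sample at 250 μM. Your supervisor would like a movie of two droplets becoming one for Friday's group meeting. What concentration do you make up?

Make it about 40 μM, and leave the rest of the powder in the freezer.

I know why you want more. You learned that the droplet volume fraction is (C − Csat)/(Cdense − Csat), with C the total concentration, Csat the saturation concentration and Cdense the concentration inside droplets. But that describes equilibrium, and it promises nothing about merging. Around 100 μM, this protein can stall as submicron beads before you have even focused. Go higher and the tube may actually look clearer, because turbidity depends on both size and number. You could think you were barely saturated and add still more.

If you get several attempts, find the lowest concentration that gives droplets and work upward by doubling. The useful range is narrow, so avoid bigger jumps. Bring every sample to the same final pH, since more powder brings more leftover purification acid. Image them all at the same age, and pick the one with droplets a few micrometers wide and the greatest share of contacts that merge.

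What if you have already made it too strong? Add an equal volume of the same buffer and watch for several minutes. You may see larger droplets and a cloudier tube. If they still only stick, go lower. If your experiment tolerates additives, you can also try 20 ng/μL yeast RNA with 100 μM protein, which can restore fusion with little change in cloudiness.

And please check before calling those beads aggregates. See whether they respond to dilution, follow thioflavin T fluorescence, and shoot your movie before that signal climbs.

These concentrations rest on thin, largely qualitative evidence. Overly strong contacts between helices might explain the stalling, but that is unproven, and pH drift could contribute. Screen again whenever your salt, pH, construct or preparation changes. A condensate that equilibrates freely may simply grow as you add more.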